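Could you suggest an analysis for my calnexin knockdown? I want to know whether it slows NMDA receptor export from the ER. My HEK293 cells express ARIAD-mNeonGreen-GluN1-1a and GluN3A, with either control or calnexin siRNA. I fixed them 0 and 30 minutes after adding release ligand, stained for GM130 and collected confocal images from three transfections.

Use Golgi colocalization. It can mislead with GluN1/GluN2A, which reaches the surface without detectably building up in the Golgi, but your partner subunit is GluN3A, and those receptors do accumulate there by 30 minutes.

For each cell, subtract background and divide mean mNeonGreen intensity inside the GM130 mask by the mean in the rest of the cell. Compare the increase from 0 to 30 minutes between siRNAs. A smaller increase after knockdown supports slower export. Results vary between labs, so confirm that your control cells show the rise.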